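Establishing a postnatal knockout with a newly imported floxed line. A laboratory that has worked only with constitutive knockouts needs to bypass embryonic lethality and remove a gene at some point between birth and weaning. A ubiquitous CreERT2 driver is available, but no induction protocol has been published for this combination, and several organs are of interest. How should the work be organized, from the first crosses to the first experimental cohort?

Build the work around a small induction pilot, because deletion will differ between organs. First confirm the imported allele, check that the driver is on a different chromosome, and establish a PCR distinguishing wild-type, floxed and deleted alleles. Two generations give flox/flox males carrying one copy of CreERT2. Crossing these to flox/flox females yields half experimental pups and half controls.

While breeding, test dosing with the driver crossed to a reporter such as mTmG. I would start with 50 micrograms of tamoxifen in corn oil, intragastrically, daily on P1 to P3. If early deletion proves lethal, try about 50 mg/kg intraperitoneally for three days in the second week. Dosing the mother reduces pup handling but is more variable, and deletion from a single maternal dose can fall steeply after the first couple of days, at least for some alleles in kidney. Assign treatments by litter, since tamoxifen spreads between cagemates.

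Next, test the best regimen in two or three floxed litters per candidate induction age, recording weight and survival. Measure deletion in every organ by qPCR or ddPCR a week later, and protein where possible, because reporters often overestimate it. Confirm at each age with a calibrated assay for the recombined junction, since excised DNA can persist as circles that count as undeleted. For maternal dosing after the first week, design it to detect about 1% deletion. Brain commonly lags and may need more doses. Check untreated Cre-positive animals for leak.

Then fix the protocol, including the exact induction day, and size the cohort from the pilot's variability, using both sexes and several litters. Include tamoxifen-treated Cre-negative littermates and a treated Cre-only group, since both tamoxifen and activated Cre can affect growing pups.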